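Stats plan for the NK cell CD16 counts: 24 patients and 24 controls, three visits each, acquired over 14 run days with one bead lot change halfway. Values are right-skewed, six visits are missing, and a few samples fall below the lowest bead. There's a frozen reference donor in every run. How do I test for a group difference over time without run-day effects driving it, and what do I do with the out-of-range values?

Fit a mixed model to log CD16 counts, with group, categorical visit, their interaction and bead lot as fixed effects, and crossed random intercepts for participant and run day. In R, that is log(count) ~ group*visit + lot + (1|id) + (1|run), plus prespecified covariates. Test the interaction for differing trajectories, and report geometric mean ratios with confidence intervals at each visit. Keep participants with missing visits, as the model handles these if they are missing at random.

First tabulate group and visit against run and lot, because no model can rescue complete confounding. If samples remain to be run, balance groups within days and keep each person's visits together.

Plot the reference donor by day to spot drift or a step at the lot change. I'd use normalisation to it as a sensitivity analysis, since dividing by one measurement adds its noise. Also refit with run as a fixed effect, dropping lot, to check that the result holds within days.

Treat values below the lowest bead as left-censored at that run's limit, which brms can do with the same model structure. Dropping them biases the means upwards. With only a few, lmerTest with the limit substituted is a reasonable simpler option if using half the limit gives the same conclusion. Check those samples' viability and handling too, because NK cells readily shed CD16.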